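A mouse neuron that falls silent weeks into an imaging experiment may seem to have changed its job when it is actually dying. Cerebellar interneurons near an injection that delivers a calcium indicator gene can degenerate within two weeks, for unknown reasons, before the customary three-week wait ends.

In liver flukes, a gene that stays quiet after a division-blocking drug is washed out may seem unrelated to stem cells. But after a week of high-dose hydroxyurea, dividing cells remain scarce for days, possibly because they have died. In both cases, harm done by the method passes for biology.

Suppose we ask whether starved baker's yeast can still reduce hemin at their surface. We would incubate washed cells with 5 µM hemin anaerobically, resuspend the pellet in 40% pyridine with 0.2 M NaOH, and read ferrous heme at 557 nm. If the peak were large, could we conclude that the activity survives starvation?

Here too, cells must withstand a strong treatment, and any injury can enter the reading. Pyridine corresponds to the injection or the drug, and the yeast membrane to the vulnerable tissue. The error runs the other way, however. With 40% pyridine on yeast, the ferrous signal climbs, probably because damaged cells release reductants. A large peak could therefore credit starved cells with activity they have lost.

The conclusion must wait for a gentler extraction, since 10–20% pyridine gives fairly stable signals even in alkali. Still working anaerobically, wash the pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and spin immediately. Only then raise pyridine to 20%, by mixing 500 µL of supernatant with 125 µL of phosphate-buffered saline and 375 µL of the 40% reagent.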